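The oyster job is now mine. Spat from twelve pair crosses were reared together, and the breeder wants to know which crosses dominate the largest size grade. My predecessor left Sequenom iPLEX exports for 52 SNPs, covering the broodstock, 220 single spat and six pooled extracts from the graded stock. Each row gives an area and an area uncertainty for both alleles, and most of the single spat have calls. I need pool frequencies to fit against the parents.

An allele that an oyster lacks often still gets a small peak area, probably from baseline noise. Raw ratios would therefore make my homozygotes look partly heterozygous, especially in weak wells. So I'll subtract each area's uncertainty in every sample, giving x for allele A and y for B. That can shrink the homozygote scatter considerably with little effect on heterozygotes.

Where x + y falls under about 3, I'll record nothing. Elsewhere I'll floor negatives at zero and use p = atan2(y, x)/(π/2), working in radians.

Even then, I can't assume homozygotes land on 0 and 1, so adjusting for heterozygote imbalance won't suffice. Each SNP's AA, AB and BB means from called oysters will stand for 0, 0.5 and 1, with pools interpolated linearly between them and clamped beyond. Nonnegative least squares on parental mean frequencies, rescaled to total one, then gives rough cross shares.

Only cluster plots support the subtraction, so I'll draw mine both ways. I'll also ask to have one pool's members typed, in case faint real alleles vanish.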